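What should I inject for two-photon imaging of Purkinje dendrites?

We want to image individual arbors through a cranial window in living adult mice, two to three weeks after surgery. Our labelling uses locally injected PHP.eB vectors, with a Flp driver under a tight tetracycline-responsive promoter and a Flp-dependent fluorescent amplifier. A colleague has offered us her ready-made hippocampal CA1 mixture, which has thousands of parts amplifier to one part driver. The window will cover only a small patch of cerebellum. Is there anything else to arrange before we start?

What stands out is that the mixture was made for CA1. Purkinje cells are similarly sparse at a driver:amplifier ratio near 1:30, which is 30–300 times more driver than the hippocampus takes. I suspect her tube would leave your little window with too few cells.

Ask for the separate stocks. My opening bet would be 3 µl of undiluted amplifier, 1 µl of driver at a tenfold dilution and 1 µl of a differently coloured constitutive marker at a twofold dilution, with 250 nl injected. That makes 1:30 for driver at 1.85 × 10^13 vg/ml and amplifier at 1.33 × 10^13 vg/ml, so scale it to your titres.

Test 1:300 and 1:3,000 alongside it, with identical amounts of amplifier and marker. At three weeks, count labelled Purkinje cells among the infected ones and check whether their dendrites overlap. The injection centre will be denser, which matters for window placement. Stay with direct injection, since retro-orbital dosing gives next to nothing even at 1:3.

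Hold off on the imaging cohort until the pilot identifies a ratio with separable arbors, then use that one.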